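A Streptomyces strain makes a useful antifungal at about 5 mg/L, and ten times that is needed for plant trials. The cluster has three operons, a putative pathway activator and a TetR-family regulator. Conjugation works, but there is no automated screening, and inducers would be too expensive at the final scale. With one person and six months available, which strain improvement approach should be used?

I would overexpress the putative activator from a constitutive promoter on an integrating vector such as pSET152. It can raise all three operons together and needs no inducer. Try both ermE* and kasO*, comparing three clones each against empty vector by HPLC, which should take about two months.

In parallel, delete the TetR gene, since such regulators often repress production or export. If both changes help, combine them by month four.

Spend the remaining time on carbon source, phosphate and harvest time, because tenfold will probably need medium gains too, and confirm stability without antibiotic. Replace the operon promoters only if the regulators disappoint, as balancing them takes more screening. If you reach 25 mg/L, simply doubling the fermentation volume may supply the trials.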